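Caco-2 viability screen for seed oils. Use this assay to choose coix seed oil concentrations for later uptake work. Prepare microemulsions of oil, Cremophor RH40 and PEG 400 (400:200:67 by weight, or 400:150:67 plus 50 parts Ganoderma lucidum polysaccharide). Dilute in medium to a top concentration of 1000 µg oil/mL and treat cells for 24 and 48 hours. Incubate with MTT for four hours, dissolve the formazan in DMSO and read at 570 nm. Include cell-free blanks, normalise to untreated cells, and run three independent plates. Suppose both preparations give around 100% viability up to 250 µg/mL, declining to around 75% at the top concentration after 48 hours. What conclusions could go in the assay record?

The excipients rise in step with the oil. At the top dose, cells also receive 500 µg/mL Cremophor RH40 (375 µg/mL in the polysaccharide preparation) and about 170 µg/mL PEG 400. That much PEG is negligible, but the surfactant might contribute to the decline, and there is no vehicle series to apportion it. This does not affect the choice of dose, however. The uptake work will use these same complete microemulsions, so their overall tolerability is what counts. At 250 µg oil/mL, RH40 is at most 125 µg/mL, and the cells show no loss of signal with every component present.

Record that neither preparation detectably reduces Caco-2 viability by MTT at up to 250 µg oil/mL for up to 48 hours. Both cause a modest reduction, about 25%, at 1000 µg/mL after 48 hours, recorded as an effect of the formulation. The IC50 was not reached, and the two preparations behave similarly. Use 250 µg oil/mL or less for the uptake experiments.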